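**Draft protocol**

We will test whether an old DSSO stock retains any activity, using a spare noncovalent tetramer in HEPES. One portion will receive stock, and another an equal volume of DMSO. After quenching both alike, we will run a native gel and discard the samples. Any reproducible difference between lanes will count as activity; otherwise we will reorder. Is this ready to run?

**Comments**

Solvent effects are the obvious objection, but the DMSO control covers them.

A fragile assembly is being separated before inspection, which can make real associations disappear. Weakly bound antibody fragments possibly escape their antigen that way during purification for microscopy. Similarly, DSSO-treated complexes can split on native gels while whole in solution, so rejecting a batch calls for size exclusion first.

Here, though, nobody is judging assembly. Splitting confined to the treated lane would still indicate reaction, so it cannot mislead us. Go ahead.

1. Treat and quench both portions as drafted.
2. Run equal loads side by side, in duplicate.
3. Score shifted or new bands as activity, and reorder if the lanes match.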